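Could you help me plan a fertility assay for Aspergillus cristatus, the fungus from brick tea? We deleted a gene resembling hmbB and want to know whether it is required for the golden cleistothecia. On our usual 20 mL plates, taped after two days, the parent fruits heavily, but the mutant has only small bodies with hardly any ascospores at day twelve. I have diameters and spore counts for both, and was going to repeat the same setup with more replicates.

Vary aeration before adding replicates, because repeating one setup cannot show whether the defect depends on it. In Aspergillus nidulans, hmbB deletions look almost barren on both taped and ordinary unsealed plates, yet make some normal-sized cleistothecia on deep, unsealed agar. Less air is not always better. That rests on little evidence and may not carry over to your species, so test it directly.

Grow both strains on taped plates, ordinary unsealed plates and unsealed plates holding 40–45 mL per 9 cm dish. Retain your usual medium and temperature, give colonies free edges and avoid airtight boxes. Keep all three conditions, since some mutants do better sealed.

Inspect the margins especially, as that is where the large A. nidulans mutant bodies appear. They need four to six weeks to build up spores, which lose viability meanwhile, so reserve plates for weeks two, four and six and check for drying.

Record how common each size class is. Measure and crush ten or more cleaned bodies individually, count spores microscopically and calculate viability as 100 × colonies / spores plated. Report each condition separately.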